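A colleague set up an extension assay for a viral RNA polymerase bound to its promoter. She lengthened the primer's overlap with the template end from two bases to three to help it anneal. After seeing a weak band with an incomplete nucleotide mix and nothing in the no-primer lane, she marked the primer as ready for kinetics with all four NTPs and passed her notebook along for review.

Retest both overlaps with and without the NTP matching the template base in the +1 (incoming nucleotide) site, then with all four. If the band vanishes instead of lengthening, use the shorter overlap. On a rigidly held template, a primer pairing past +1 can limp along until that NTP arrives and probably outcompetes it. Her blank control does not exclude this, because binding need not produce RNA. Aim to end the primer opposite the +1 base. Enzymes differ and the evidence is narrow, so the retest should decide.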